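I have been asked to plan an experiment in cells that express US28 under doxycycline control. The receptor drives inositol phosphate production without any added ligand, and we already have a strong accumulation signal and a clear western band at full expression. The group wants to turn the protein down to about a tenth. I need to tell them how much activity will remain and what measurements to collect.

The first thing I must do is base the forecast on a saturating curve, which means telling them to expect about half the signal. Simple proportion would give 10%, roughly fivefold too low. US28 behaves as though it has a large receptor reserve even without agonist, probably because a little receptor nearly saturates G protein, phospholipase C, or labeled substrate. That mechanism is unproven and the estimate has a narrow basis, so I will calibrate our cells.

1. I will cover a wide expression range. For Tet-off cells, that means zero and 1–1000 pg/ml doxycycline, with extra doses where protein drops steeply, perhaps at 10–100 pg/ml.
2. I will measure protein and signaling in parallel, using several exposures and serially diluted lysate to quantify faint bands and find the detection limit. The fraction of protein left is R, bearing in mind that blots report total rather than surface receptor.
3. I will divide inositol phosphate counts by total incorporated label.
4. I will take background from receptor-negative cells, since fully repressed cells may leak enough US28 to signal.
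5. I will calculate S = (treated − background)/(untreated − background) and plot it against R.
6. I will fit S = R(1 + K)/(R + K), where K is the relative expression giving half the plateau signal. Starting with K = 0.1 gives S = 0.55 at R = 0.1. Before interpolating, I will check the fit at the low end.
7. I will confirm that a null or coupling-defective control removes the residual activity, and run a lithium chloride time course to see whether substrate depletion compresses the top readings.

I should also warn the group that cells with no visible band may still signal strongly. If they need zero activity, we need a knockout.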